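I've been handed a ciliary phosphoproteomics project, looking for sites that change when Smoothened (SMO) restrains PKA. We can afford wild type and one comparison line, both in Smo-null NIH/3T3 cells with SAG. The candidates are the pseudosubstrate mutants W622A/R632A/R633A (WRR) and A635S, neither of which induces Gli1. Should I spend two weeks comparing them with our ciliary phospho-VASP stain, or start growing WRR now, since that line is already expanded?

Starting now would mean choosing a control for one process on the strength of its failure in another. Mutants that look identical at a pathway's endpoint can differ at an earlier readout, and a comparison reveals little about a step that works on both sides. I need a line in which ciliary PKA escapes restraint, and missing Gli1 doesn't establish that. If my mutant still holds phosphorylation down, real targets could look unchanged and I'd dismiss them as independent of SMO.

These two mutants can differ in just that way. WRR can go on suppressing the reporter despite its transcriptional failure, while A635S, intended to change the pseudosubstrate into a substrate, suppresses it less. Nobody knows why WRR behaves so, and one peptide may not represent every PKA target. With other labs reporting mixed results, I shouldn't choose on reputation.

I'll take the two weeks. Null, wild-type, WRR and A635S cells will get 100 nM SAG for 24 hours, followed by 15 minutes of forskolin titrated to an intermediate response. I'll check ciliary SMO levels and confirm Gli1 separately. I expect to choose A635S, but I'll scale up whichever mutant reads reproducibly above wild type, without assuming it equals a null.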